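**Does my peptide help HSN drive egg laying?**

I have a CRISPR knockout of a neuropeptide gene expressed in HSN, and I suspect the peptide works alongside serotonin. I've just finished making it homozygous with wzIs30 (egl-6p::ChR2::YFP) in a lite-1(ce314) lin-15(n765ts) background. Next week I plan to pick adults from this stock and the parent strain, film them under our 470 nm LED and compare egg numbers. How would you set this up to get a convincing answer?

Use your new stock as a source of fathers, and film their heterozygous daughters. Two copies of wzIs30 cause abnormal HSN development in some worms, whereas animals with one copy have normal-looking HSNs and respond well. Your parent strain only controls for this if the knockout is no more vulnerable than wild type. Otherwise, you could mistake damaged neurons for a missing signal.

1. Build and genotype four parents: knockout and wild type, each with homozygous wzIs30 and without it. Keep all four homozygous for lite-1(ce314), which removes blue-light avoidance, and lin-15(n765ts), which the transgene rescues.
2. Mate knockout males homozygous for wzIs30 to knockout hermaphrodites lacking it. Cross the two wild-type equivalents in the same direction.
3. Pick YFP-positive late L4 hermaphrodites. Only the father supplies YFP, so this excludes self progeny.
4. Give them all-trans retinal for 24 hours, keeping siblings without retinal as controls.
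5. Illuminate about 20 animals per group for 60 seconds. Report egg counts, latency and the fraction that never respond.
6. Examine HSN cell bodies, processes and vulval synapses by YFP in every genotype, including any rescue lines. If the knockout's neurons are still abnormal, a deficit cannot be assigned to signaling alone.
7. Make tph-1 single mutants and tph-1; knockout doubles by the same scheme. Redundancy can hide a transmitter's role: serotonin loss barely affects evoked laying, NLP-3 loss reduces it, and losing both abolishes it.
8. Set up fresh crosses for every experiment, since selfing brings homozygotes back.

Simply discarding bloated homozygotes is a risky shortcut. If your knockout itself causes egg retention, you would throw away the most affected mutants.

The evidence for the damage is qualitative, and its frequency and effect on counts are unmeasured. You can check your own strains by comparing HSN morphology and baseline egg retention at one and two copies.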